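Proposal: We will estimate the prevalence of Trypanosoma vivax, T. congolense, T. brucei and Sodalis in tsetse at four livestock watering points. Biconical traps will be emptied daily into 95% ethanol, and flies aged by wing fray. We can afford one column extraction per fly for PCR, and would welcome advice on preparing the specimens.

Review: You will be inferring residence from recovery in an extract, which also holds anything just passing through. Biochemists face something similar when a chaperone purified with ribosomes is credited to the emerging protein chain, though it can be touching a ribosomal protein, probably exposed by washing.

Your bystander is the blood meal. Swallowed parasites would score as infections and inflate prevalence. Their DNA reportedly persists for up to eight days in abdomens, against 24 hours in heads.

Spend your one column on the head plus proboscis, removed with a fresh blade, and elute in about 60 µL. Screen it for all four organisms, including T. brucei, which appears there more often than its life cycle suggests. Describe the result as a proxy that omits midgut-only infections.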